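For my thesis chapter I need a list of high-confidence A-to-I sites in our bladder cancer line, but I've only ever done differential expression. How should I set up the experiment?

I would sequence RNA from three independent cultures, plus genomic DNA from the same stock at about 30-fold coverage. Editing appears as A-to-G changes present in RNA but absent from DNA, and the DNA matters because cancer lines carry mutations that SNP databases miss.

Use DNase-treated RNA with a RIN above 8 to make stranded, ribosomal RNA-depleted libraries, which retain the intronic Alus where much editing occurs. Aim for 80 to 100 million read pairs each, at 100 to 150 bases per read, with generous input and few PCR cycles. Poly(A) selection at around 50 million pairs is better value if you mainly care about coding regions and 3' UTRs.

Align with STAR in two-pass mode, keep uniquely mapped reads, remove duplicates and call sites with REDItools or JACUSA2. Start by requiring base quality 25, ten covering reads, three edited reads and 5% editing in at least two replicates, with ten or more DNA reads showing no variant. Ignore the outer six bases of each read. Treat non-Alu sites more strictly, removing those in homopolymers, beside splice junctions or in sequence that maps well elsewhere.

Run all twelve substitution types through these filters, since the others estimate your error rate. A-to-G should make up roughly 95% or more of Alu calls, and I would tighten the non-Alu filters if it falls below about 80% there. Compare the list with REDIportal, then check about twenty sites in cDNA and genomic DNA, using amplicon sequencing for those below about 15% editing and Sanger for the rest.

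If genome sequencing is too expensive, filter against dbSNP and any DepMap variants for your line, and restrict your claims to known or clustered sites. An ADAR1 knockdown is worth adding if you want to show which sites depend on ADAR1. Don't discard sites just because they persist, since ADAR2 can sustain Alu editing even in a full ADAR1 knockout, especially in introns. How much varies between lines, which you can check by depleting both enzymes. Whichever route you take, freeze spare pellets at each harvest so that validation uses the same material.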